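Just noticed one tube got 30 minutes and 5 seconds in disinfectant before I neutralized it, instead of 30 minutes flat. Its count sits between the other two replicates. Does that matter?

No, that doesn't matter, so keep the replicate. Five seconds is about 0.3% of a 30 minute exposure. Even with a steady 5 log kill over that period, it would add only about 0.014 log, far below ordinary pipetting and plating variation, and your count sitting between the other two fits with that. Note the actual time in your records and analyze all three as planned.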